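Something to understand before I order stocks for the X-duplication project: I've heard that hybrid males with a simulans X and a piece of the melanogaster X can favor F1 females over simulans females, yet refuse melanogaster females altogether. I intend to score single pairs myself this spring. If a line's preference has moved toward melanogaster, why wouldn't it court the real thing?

The pattern is real, but its cause is unsettled. Perhaps rejection rests on several partly redundant cues. A male that stopped objecting to one would still be put off by the rest, while an F1 female with intermediate cues might be acceptable. Alternatively, the source strain could matter. The rejected females are DGRP-380, whereas the F1 females come from melanogaster LHM × simulans Lhr.

Either way, a pure-species screen could miss a shifted line. I'll start with that same F1 cross and use LHM for my pure melanogaster females, which removes the strain mismatch. A few carrier lines and duplication-free males will meet these two types and simulans females on the same days.

If LHM females are courted appreciably, I'll keep them. If only simulans females are courted, I'll widen the pilot, which may lack a shifted line. If LHM females are refused but F1 females get some attention, I'll screen with F1 and simulans females. Since carriers can court less overall, I'll judge each line by comparing its own two courtship fractions.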